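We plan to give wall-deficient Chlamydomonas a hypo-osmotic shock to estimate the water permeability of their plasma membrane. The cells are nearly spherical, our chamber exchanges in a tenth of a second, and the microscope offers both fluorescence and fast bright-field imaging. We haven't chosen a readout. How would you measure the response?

Slow mixing often blurs such measurements, but your chamber is quick enough. A subtler question is whether a cell stripped of a component can still give the response being measured. It may not if that component helps detect the stimulus. For hypo-osmotic Ca²⁺ spikes I would send you to a walled strain, because wall-deficient cells tend to stay silent, perhaps for want of wall-membrane contacts.

Your measurement, however, has no detection step to lose. Water follows its osmotic gradient whether or not the cell notices. Keep your strain and use the ordinary swelling assay. Film in bright field, convert radius to volume, and take the initial slope, allowing as usual for contractile vacuole output. Calculate permeability from that influx, the surface area and the osmotic difference.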